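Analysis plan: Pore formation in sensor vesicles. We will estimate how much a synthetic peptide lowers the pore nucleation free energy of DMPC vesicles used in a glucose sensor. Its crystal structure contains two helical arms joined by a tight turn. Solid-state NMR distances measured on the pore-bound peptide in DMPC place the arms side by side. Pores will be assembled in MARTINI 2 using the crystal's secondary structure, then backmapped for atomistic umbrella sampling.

We will retain the crystal assignment. A turn needs overriding when experiments indicate continuous spanning helices, because it can then trap unrepresentative U shapes and inflate the free energy. Here, NMR shows that the peptide is folded back within the pore, so the hinge belongs in the model.

After adsorbing peptides on one leaflet, we will bring the nucleation coordinate, which measures polar occupancy of slices through the membrane, to 0.7 and wait 5 µs for lining. Opening will continue to 1 in increments of 0.1 lasting 500 ns each. Windows will be spaced by 0.05 through 0.7 and by 0.025 thereafter, and equilibrated for 500 ns before conversion.

Each atomistic window will run for 50 ns, with the final 40 ns entering weighted histogram analysis. We will report three independent preparations against peptide-free DMPC.

Because this workflow has performed unevenly across laboratories, we will check that it holds here. Tilt angles should settle, the profile should flatten where lining begins, and the distances between arms should agree with NMR.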